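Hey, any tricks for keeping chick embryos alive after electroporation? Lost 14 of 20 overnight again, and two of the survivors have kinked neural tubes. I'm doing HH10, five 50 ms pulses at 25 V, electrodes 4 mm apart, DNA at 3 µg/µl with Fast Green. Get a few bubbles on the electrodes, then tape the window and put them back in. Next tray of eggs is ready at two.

My best bet is too much current through the embryo, especially with those kinked tubes. For the two o'clock tray, drop to 18 V and keep the five 50 ms pulses, about a second apart. Add a few drops of Ringer's or PBS first, and hold the electrodes parallel, clear of the heart and without touching the embryo. A few bubbles are normal, but whitened tissue means a burn. Wipe the electrodes between eggs.

Drying out is next. Remove 2 to 3 ml of albumen before windowing, finish with a few drops of Ringer's with pen/strep, and seal the tape with no creases. Work in batches of three or four, and return them to a humid incubator at 37.5 to 38 °C with rocking off.

Kinks also come from needle damage or overfilling, so use a fine tip and stop once the lumen is green. I'd dilute the DNA to about 1 µg/µl too, ideally from an endotoxin-free prep.

Out of twenty, make four window-only and four injected but unpulsed. If the window-only ones die, blame sealing, the incubator or the eggs. If deaths start with injection, it's the needle or DNA. If only pulsed ones die, try 15 V, or three pulses. If they live but expression is weak, go back up in 2 V steps.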